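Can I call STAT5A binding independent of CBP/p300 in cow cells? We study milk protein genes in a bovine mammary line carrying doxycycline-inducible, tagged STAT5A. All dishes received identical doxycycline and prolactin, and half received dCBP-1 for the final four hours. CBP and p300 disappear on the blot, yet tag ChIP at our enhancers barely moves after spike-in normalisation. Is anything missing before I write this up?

Best answer: Blot nuclear STAT5A through its tag first. Even hours of CBP/p300 degradation can boost an inducible transgene, and below saturation, 50% more protein would conceal a one-third drop in binding per molecule. Your spike-in corrects sample recovery and leaves that surplus untouched. Evidence for the boost comes from one cell line, so yours may differ. If the bands are unequal, run a doxycycline series with dCBP-1, pick the dose reproducing the control protein level, and redo the ChIP there. Meanwhile, claim only unchanged signal at equal doxycycline.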